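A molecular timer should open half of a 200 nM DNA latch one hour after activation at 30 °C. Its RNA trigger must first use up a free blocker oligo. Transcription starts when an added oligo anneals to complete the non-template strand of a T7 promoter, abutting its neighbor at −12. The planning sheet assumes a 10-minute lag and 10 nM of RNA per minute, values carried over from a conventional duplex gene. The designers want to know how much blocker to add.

Suppose RNA accumulates at a steady rate r after a lag L. By time t, the amount made is r(t − L). With fast one-to-one binding, it consumes the free blocker B and then opens the latch T. Half opening requires r(t − L) = B + T/2, so

B = r(t − L) − T/2.

The sheet's values give 10 × 50 − 100 = 400 nM. However, r depends on which promoter strand is broken. A template nick at −12 leaves it near the intact value, while this design's non-template nick can roughly halve it. With r = 5 and the same lag, that dose gives t = 10 + 500/5 = 110 minutes.

There are two remedies. Make the non-template strand continuous and let the activator complete the template strand, keeping about 400 nM blocker. Alternatively, accept the slow gene and start with 5 × 50 − 100 = 150 nM.

The twofold factor rests on limited, indirect evidence. Before fixing the dose, plot half-opening time against B for the actual gene. The slope is 1/r, and the intercept is L + T/(2r).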